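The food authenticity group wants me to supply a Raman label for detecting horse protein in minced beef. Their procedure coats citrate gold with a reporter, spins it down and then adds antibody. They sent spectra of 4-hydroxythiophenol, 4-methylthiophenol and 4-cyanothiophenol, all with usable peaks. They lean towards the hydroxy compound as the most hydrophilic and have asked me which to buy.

Hydrophilicity will not keep this gold suspended. It needs negative charge, which drops when thiol replaces citrate, and electron-withdrawing substituents preserve it best. I therefore rank by Hammett σp. Cyano is +0.66, methyl is borderline at −0.17, and hydroxy, at −0.37, is likely to precipitate the batch. I will buy cyano and read it at 2225 cm⁻¹. Because the cutoff is approximate, I will confirm that the spun and resuspended label is still red and absorbs as strongly as uncoated gold treated alike.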